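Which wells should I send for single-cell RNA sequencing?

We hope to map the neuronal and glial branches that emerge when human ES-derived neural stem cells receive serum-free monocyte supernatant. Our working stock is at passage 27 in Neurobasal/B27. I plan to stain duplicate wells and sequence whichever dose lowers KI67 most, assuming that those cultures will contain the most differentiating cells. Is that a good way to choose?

Choose on DCX and A2B5, and sort out the culture conditions first. There is at least one human ES-derived line in which monocyte supernatant lowers KI67 in Neurobasal/B27 with no increase in either lineage marker. In KnockOut DMEM/F-12/B27, KI67 also falls, but both markers go up. Your rule can't distinguish those outcomes.

Your passage could also distort the map. At passages 20–30, that line still gives the DCX increase but no A2B5 increase, so you could wrongly infer that monocytes favour only the neuronal branch.

Before paying for libraries, thaw cells below passage 10 and plate them in both bases with 2% B27. Give separate wells 25% supernatant, 25% identically incubated cell-free medium or a known differentiation inducer. Refresh 80% of the medium on day 4. On day 8, count all cells as well as positive ones, because losing other cells can mimic enrichment.

Then send low-passage sister cultures from a base where supernatant raises the lineage markers, together with their cell-free controls, and record base and passage in the metadata.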